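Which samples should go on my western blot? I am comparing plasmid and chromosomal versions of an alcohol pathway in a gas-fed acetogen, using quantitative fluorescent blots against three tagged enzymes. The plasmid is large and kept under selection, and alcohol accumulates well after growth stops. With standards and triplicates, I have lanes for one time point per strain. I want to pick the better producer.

Most people load mid-log samples because they are reproducible, but strains can match then and separate later. Plasmid expression can drop even with antibiotic present, and a blot of early cells will miss that just as mass spectrometry would. The late change may be the very difference you want.

Use your lanes for early stationary phase. Follow each culture's density, keep it supplied with gas, and collect when the curve flattens, before it declines. Support for this timing is still thin, so compare final titers too, and trust them if they contradict the bands.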